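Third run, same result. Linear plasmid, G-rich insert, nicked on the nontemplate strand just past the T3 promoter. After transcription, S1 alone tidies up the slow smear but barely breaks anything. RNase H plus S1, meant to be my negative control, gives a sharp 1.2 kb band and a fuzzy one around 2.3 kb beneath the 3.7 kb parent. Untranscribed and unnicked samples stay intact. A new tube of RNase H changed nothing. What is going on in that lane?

RNase H is probably exposing the template strand to S1. Transcription displaces the nicked strand as a flap, which can fold on itself, probably into ordinary hairpins. S1 alone trims it while the hybrid protects the template. Remove the RNA, and a folded or trimmed flap leaves a gap that S1 cuts through. That would give a sharp fragment ending at the nick and a fuzzy one from variable R-loop ends, with roughly 200 bp lost.

Check that the nick lies 1.2 kb from the upstream end. To test for folding, finish RNase H and clean up, then heat half to 70 °C in lithium buffer without potassium (to avoid quadruplexes) and cool slowly before giving both halves S1. Less cutting after annealing supports a folded flap, though stable hairpins may survive.

For a better negative control, use your nicked, untranscribed DNA, or try RNase H throughout transcription to limit flap formation. Confirm hybrid removal separately by loss of the S9.6 antibody supershift.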